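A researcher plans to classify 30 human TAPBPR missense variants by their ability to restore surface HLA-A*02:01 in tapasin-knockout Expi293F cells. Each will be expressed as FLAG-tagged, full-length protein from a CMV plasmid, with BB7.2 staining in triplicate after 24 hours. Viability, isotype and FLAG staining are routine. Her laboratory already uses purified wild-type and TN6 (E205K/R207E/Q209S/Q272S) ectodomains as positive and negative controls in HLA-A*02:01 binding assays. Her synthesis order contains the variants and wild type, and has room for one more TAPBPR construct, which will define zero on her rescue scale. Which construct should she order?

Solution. The zero should show how much HLA-A*02:01 reaches the surface of a transfected cell with no TAPBPR activity. Full-length TN6 is the natural candidate because the laboratory already trusts it, so the first step is to check whether its inactivity should carry over into cells.

The binding assays test a soluble ectodomain against folded HLA. Rescue involves membrane-anchored TAPBPR, driven hard by CMV, meeting nascent, peptide-poor HLA in the same ER membrane. Local concentration is high, and these are the conformations TAPBPR favours. TN6 alters one contact patch while leaving others, including the membrane-proximal contacts with α3 and β2-microglobulin. Binding too weak to register with purified proteins could therefore still support rescue. If TN6 retained, say, 40% of wild-type activity, a half-active variant would score only 17%, and weaker ones could fall below zero. That would change classifications.

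The second step is to examine alternatives. An early stop codon should remove activity, but it gives no comparable FLAG-positive population to gate on. Untransfected cells have the same drawback and also escape the stress of transfection. The isotype control sits too low, because tapasin-knockout cells still display some HLA-A2, which would be counted as rescue.

The third step is to test a deletion of the whole luminal region against the same demands. It removes the HLA-binding surfaces while preserving a tagged membrane protein. The remaining anchor is unlikely to rescue by stabilising TAP, since TAPBPR lacks tapasin's association with the transporter. It imposes a lighter folding burden than full-length protein, but over 24 hours that is probably a much smaller error than residual chaperone activity.

She should order the ectodomain deletion, retaining the signal peptide, FLAG tag, a short spacer, transmembrane segment and tail in the same CMV plasmid. Her routine FLAG stain should confirm that it expresses well enough for matched gating. TN6 might prove inactive too, but that is an open question, whereas the deletion is very likely a true zero.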